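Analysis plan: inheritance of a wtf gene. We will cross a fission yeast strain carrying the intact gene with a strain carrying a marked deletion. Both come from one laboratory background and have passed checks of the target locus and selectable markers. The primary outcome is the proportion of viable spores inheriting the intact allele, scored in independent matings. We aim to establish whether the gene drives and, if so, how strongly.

Parental verification will extend to related wtf genes before any mating. Gene conversion in earlier crosses can give a paralog antidote activity against the target, pulling transmission toward 50% despite shared ancestry. The frequency of such events is unknown, so we will check our own stocks.

1. We will rank paralogs by protein similarity to the target's poison, retaining imperfect matches. Close antidote-only genes, which lack the short poison transcript or its start codon near exon 2, will take priority.

2. In both actual parents, we will amplify the target locus and candidates from unique flanking DNA and Sanger-sequence them in full. Band sizes miss substitutions, and short reads can be misassigned. If candidates are numerous, we will use long reads.

3. We will align each allele with its reference, the other parent's allele and the driver, examining copied tracts, particularly in the last exon, repeat counts and C-terminal residues.

4. A suspected suppressor will be removed by substituting a verified stock or deleting it in both parents. Only a comparison of crosses with and without it will count as confirmation.

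5. From suppressor-free transmission T, we will estimate the fraction of unprotected spores killed as k = 2 − 1/T. With a fully effective suppressor, we expect T = 1/[2 − k(1 − p)], where p is the fraction of driver-free spores inheriting it. For recombination fraction r, p equals r if only the driver parent carries it, 1 − r if only the deletion parent does, and 1 if both do. We will estimate r from driver-bearing spores alone, since killing distorts the rest, and check double heterozygotes for depletion of spores lacking both genes.

6. If drive is absent, we will test a single integrated copy against an empty vector in a divergent isolate before reporting inactivity. Our screen cannot exclude unrelated suppressors.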